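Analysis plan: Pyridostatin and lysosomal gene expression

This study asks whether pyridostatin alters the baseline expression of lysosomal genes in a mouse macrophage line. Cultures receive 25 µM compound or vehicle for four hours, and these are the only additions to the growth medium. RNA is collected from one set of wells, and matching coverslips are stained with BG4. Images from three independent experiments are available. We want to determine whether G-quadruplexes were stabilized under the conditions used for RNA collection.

The primary contrast will be pyridostatin against vehicle, exactly as in the expression assay.

Matching a stain to a functional assay can mislead when macrophages receive lipopolysaccharide before or alongside pyridostatin, because that stimulus can cancel the gain in BG4 signal. Such designs need a separate, unstimulated pair. Our cultures receive only compound or vehicle, so the existing coverslips already provide the appropriate comparison and no further arms are required.

We will outline nuclei using the DNA counterstain and measure BG4 intensity within each, applying identical settings to both groups. For each experiment, we will calculate R = mean treated intensity / mean vehicle intensity. The independent experiment is the unit of replication, and all three values will be reported.

Values consistently above one will be taken to support stabilization. Values near one will be reported as no detectable stabilization and will prompt routine checks of the antibody and compound stock. A positive result will not, by itself, be treated as proof that quadruplexes cause any change in lysosomal transcripts.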